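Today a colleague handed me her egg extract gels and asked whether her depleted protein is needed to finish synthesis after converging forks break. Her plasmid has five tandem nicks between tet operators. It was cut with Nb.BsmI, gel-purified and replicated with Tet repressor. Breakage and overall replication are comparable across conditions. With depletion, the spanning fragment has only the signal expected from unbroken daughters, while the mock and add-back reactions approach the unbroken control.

Ordinarily I would read baseline signal as failed repair, a reading that can mislead when stacked Cas9 nickases themselves suppress synthesis, probably by staying bound. Five nicks made me pause, but hers came from Nb.BsmI, which was purified away. Tet repressor permits completion, as her mock reaction confirms.

I will therefore interpret the gels normally. I will compare the normalized spanning signals across replicates, counting slightly shortened products too, and report that detectable completion depends on her protein in this assay. She does not need another substrate.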